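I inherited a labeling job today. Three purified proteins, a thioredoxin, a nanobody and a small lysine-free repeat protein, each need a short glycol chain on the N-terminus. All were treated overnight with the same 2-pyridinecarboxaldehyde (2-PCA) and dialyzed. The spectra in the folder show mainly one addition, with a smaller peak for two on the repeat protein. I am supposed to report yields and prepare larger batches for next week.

These peaks arise because the spectrometer sorts molecules by mass, so they count labels without locating them. My repeat protein has one terminus and no lysines, yet a second label survived dialysis. Something else reacted. If that adduct outlasts the terminal one, some singly labeled molecules could carry only the wrong label. I must map that fraction by digestion and tandem mass spectrometry, or change reagent.

Evidence for such adducts is narrow, so I cannot predict the other proteins from this one. I will test all three with two 2-PCAs, a triazolecarbaldehyde and an oxazoline, using 50 µM protein and 100 equivalents in phosphate, pH 7.5, at 37 °C for 23 hours. I need spectra before and after 24 hours of dialysis at 4 °C.

My reported yield will be singly modified intensity divided by the total for all forms, including unmodified protein, with multiple labeling listed separately. After following a week of storage under dialysis, I will scale up whichever reagent leaves each protein with the most single label at its terminus.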